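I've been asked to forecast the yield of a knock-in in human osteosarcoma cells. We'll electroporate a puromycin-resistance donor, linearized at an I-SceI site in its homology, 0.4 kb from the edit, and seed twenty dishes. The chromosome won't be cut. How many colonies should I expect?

The DNA's ends will be exposed for the whole journey, though they're needed only on arrival. Activating something early can cost more in survival than it gains in reactivity. If our donor is eroded on the way, a forecast that counts only the benefit of ends will be too high, and I'll seed too few dishes.

In one fibrosarcoma line, pre-cutting yields roughly a third of the colonies obtained by intracellular cutting, possibly through degradation, and targeted clones can vanish altogether. For our cells that's only a suspicion, since linearization often helps elsewhere.

Before promising a number, I'll pilot pre-cut donor, circular donor with nuclear I-SceI plasmid, and circular donor without nuclease, equalizing DNA with empty vector. About 500 unselected cells per condition will give plating efficiencies, so I can compare colonies per viable cell. Since nearby edits seem easily lost, I'll also shift the cut to about 1 kb away.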